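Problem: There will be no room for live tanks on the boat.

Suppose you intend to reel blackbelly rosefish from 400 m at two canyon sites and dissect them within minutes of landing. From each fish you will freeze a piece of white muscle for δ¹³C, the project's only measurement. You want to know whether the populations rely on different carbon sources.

Live tanks matter when you need resting gut fluid ions or osmolality. Newly landed rosefish have much higher anterior Na⁺ and osmolality, and lower Mg²⁺, than fish recovered at habitat temperature, so that work calls for recovered animals and a check on capture effects.

Your measurement is muscle carbon, which turns over across months and will not be reset by minutes on a line. Prolonged holding on a different diet could actually blur the site signal. Sail without tanks, dissect on deck and freeze the muscle as planned.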